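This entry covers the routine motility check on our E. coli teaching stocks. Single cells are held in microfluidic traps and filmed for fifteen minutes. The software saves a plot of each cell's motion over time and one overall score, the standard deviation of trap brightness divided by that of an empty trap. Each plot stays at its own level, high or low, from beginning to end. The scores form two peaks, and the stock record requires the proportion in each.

These data arise because a moving cell changes its trap's brightness, with stronger motion producing larger fluctuations. When confined cells alternate between active and slow spells, overall scores can exaggerate the slow fraction, and cells must be classified window by window. Our plots hold one level throughout a long recording, so overall scores are adequate.

1. Use one score from every singly occupied trap. Keep the quietest cells, because dropping them would shrink the low group.

2. Fit two Gaussians to the unbinned scores by maximum likelihood, so that bin width cannot affect the answer.

3. Overlay the fit on the histogram, since its weights are useful only if it matches both peaks.

4. Enter the two weights as the low-motion and high-motion fractions. Note how many low cells match nonmotile controls, as these may not swim at all.

5. Resample cultures and then cells for error bars, because both contribute variation.

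6. Record the duration and trap design, because the result describes motion under those conditions.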